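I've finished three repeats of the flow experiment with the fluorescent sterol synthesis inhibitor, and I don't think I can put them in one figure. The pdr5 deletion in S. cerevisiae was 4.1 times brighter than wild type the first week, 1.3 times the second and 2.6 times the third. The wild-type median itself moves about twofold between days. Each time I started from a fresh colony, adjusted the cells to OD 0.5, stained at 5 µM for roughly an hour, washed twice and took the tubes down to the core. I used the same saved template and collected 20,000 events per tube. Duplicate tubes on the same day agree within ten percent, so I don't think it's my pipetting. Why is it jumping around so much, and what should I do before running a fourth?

My best bet is that the cells are in a different growth state each week. Adjusting a culture to OD 0.5 isn't the same as growing it there, and Pdr5 levels fall as cells leave exponential growth, making wild type look more like the deletion. Your duplicates share a culture, so they wouldn't reveal this.

I'd fix these things, in order:

1. Standardise growth. Dilute overnight cultures to OD 0.1 in fresh medium and harvest at 0.5 to 0.6, after at least two doublings. Avoid small colonies, since petites can upregulate PDR5.
2. Stop efflux after staining. Wild type can keep pumping during the washes and the wait at the core. Wash in ice-cold, glucose-free buffer, keep tubes dark on ice, and read after a fixed delay, ideally under 20 minutes.
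3. Standardise staining. Use exactly 60 minutes at 30 °C in growth medium with 2% glucose, because Pdr5 needs ATP, and take the probe from single-use aliquots. Some tagged azoles barely label Candida in buffer, even with glucose, probably because accumulation needs growth. Your probe and yeast may differ, so if you've been staining in buffer, try both side by side.
4. Check the measurement. Run beads, since a saved template doesn't prevent drift, although drift should largely cancel in the ratio. Subtract each strain's unstained median, and gate on live singlets using a spectrally compatible viability dye.

Before the fourth repeat, spend one day staining both strains from exponential cultures and from overnight cultures simply diluted to 0.5. Read each immediately, then after 30 minutes on ice or at room temperature. A ratio that changes with culture age implicates growth, while one that changes with waiting implicates probe loss. If signal drops even on ice, read unwashed samples at a fixed time.

Your existing runs can go in one figure, as all three show the deletion brighter. Plot paired medians joined by day on a log axis, and report the geometric mean ratio of about 2.4 with its range. For a firm effect size, run three repeats with the tightened protocol and analyse those separately.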